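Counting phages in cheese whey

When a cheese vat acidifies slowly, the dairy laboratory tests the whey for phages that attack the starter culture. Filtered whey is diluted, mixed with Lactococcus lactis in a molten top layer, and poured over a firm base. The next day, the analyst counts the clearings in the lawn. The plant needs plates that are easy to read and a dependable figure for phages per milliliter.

Make the top layer with ordinary agar at 0.3% (3 g per liter). The customary 0.5–0.75% shrinks plaques and can understate the phage load severalfold. Agarose, though purer, is no remedy, since at the same low percentage it can give fewer plaques of half the width or less. Because the evidence for these effects is narrow, plate the same whey dilutions in 0.2%, 0.3% and 0.5% agar. Find the plateau, where further softening adds no plaques, and adopt a concentration within it that sets reliably and keeps the clearings apart.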